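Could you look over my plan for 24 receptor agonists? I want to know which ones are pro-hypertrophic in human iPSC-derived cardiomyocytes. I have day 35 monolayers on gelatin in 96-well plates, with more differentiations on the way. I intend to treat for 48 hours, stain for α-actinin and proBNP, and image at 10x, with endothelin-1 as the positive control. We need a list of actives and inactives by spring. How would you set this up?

Let qPCR decide for all 24 agonists. In these cells, a compound can raise NPPA or NPPB mRNA two- to fivefold and still look like vehicle by proBNP staining and 10x morphology. Confirming only the imaging hits would never recover it.

1. Check that a well yields enough RNA, then treat for 24 hours, serum-free, at nontoxic doses.
2. Include vehicle, 100 nM endothelin-1 and 10 nM bryostatin-1, which tests whether you can detect a moderate response.
3. Measure both genes. Subtract the mean Cq of ACTB and 18S to obtain ΔCq, then calculate fold change as 2^−(ΔCq treated − ΔCq vehicle).
4. Average technical replicates and calculate confidence intervals across four or five differentiations.
5. Set a threshold from vehicle variability, treating 1.5-fold as an unvalidated first guess. List an agonist as inactive only if both controls respond and both genes' upper limits lie below it. Retest unclear cases.

Keep the images as support. Do not reject a plate because endothelin-1 fails to enlarge the cells, since it can brighten their fibers while detected fiber area falls.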